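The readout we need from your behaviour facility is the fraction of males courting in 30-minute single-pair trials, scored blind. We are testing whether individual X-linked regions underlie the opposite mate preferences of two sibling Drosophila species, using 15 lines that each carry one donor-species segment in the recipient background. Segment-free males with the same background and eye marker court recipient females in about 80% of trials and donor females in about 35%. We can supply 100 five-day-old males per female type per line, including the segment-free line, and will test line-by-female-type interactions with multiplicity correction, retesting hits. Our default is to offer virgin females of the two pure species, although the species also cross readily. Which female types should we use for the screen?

The choice depends on whether pure-species females leave room to see a segment shift preference. Your baselines of 80% and 35% do, since a donor-like shift should lower the first, raise the second, or both, and neither is near the limit in that direction.

Females also respond to males, so rejection or differences in activity could affect courtship. However, you are scoring whether a male courts at all, which depends less on female cooperation than mating does, and general differences between the females also apply to the segment-free line. The eye marker could affect vision, but your control shares it. A donor segment could make males generally sluggish, but that should reduce courtship towards both female types, which your interaction test, on the logit scale, is suited to separating from altered preference. Because males are hemizygous, recessive X-linked donor alleles will not be masked.

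With 100 males per group, the standard error of a line's change in the gap between female types is about nine percentage points. After correction for 15 comparisons, you should have roughly 80% power for a change of 30 to 35 points. The starting gap is 45 points, and a mirror-image reversal would change it by 90, so you can expect to detect major regions, although a negative result will not exclude small effects. Retesting covers chance hits.

Since the species cross readily, you could also offer hybrid females. Their cues might be intermediate or resemble either parent, however, making a response harder to interpret as species preference. They might help if donor females elicited almost no courtship, but at 35% there is no such floor to escape. Adding them would cost another 1,600 trials without answering your question more directly.

Use virgin females of the two pure species, and run the screen as you have planned.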